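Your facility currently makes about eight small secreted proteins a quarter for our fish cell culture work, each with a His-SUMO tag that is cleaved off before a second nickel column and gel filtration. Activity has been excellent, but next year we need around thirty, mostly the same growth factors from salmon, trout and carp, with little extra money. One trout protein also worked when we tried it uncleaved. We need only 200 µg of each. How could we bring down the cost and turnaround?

I would keep the cleavage, drop routine gel filtration, and make the proteins in small parallel batches of eight to twelve. Hands-on time is the main cost, whereas SUMO protease made in house is very cheap. One active trout fusion doesn't predict the others, since many growth factors need a free N terminus, and a saturating dose can hide lost potency.

Order all the genes together, already cloned in the existing vector. Align the mature sequences first, because salmon and trout versions may be identical or close enough to share a preparation.

Assuming expression in E. coli, 50 to 100 mL of autoinduction culture at 18 to 20 °C should give 200 µg of most. We would bind each to nickel resin in gravity or spin columns, elute, desalt, cleave overnight and pass it back over nickel. A batch should take about two weeks from plasmids.

Try this first on two or three proteins you already use, comparing full dose responses with the current lots and checking endotoxin and a nonreducing gel. Any that aggregate or lose potency can go back to gel filtration. The trout protein can stay uncleaved if its molar EC50 and maximum response match the cleaved version.

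For repeat orders, make the year's supply at once and store single-use aliquots at −80 °C with 0.1% BSA, if your cultures allow it.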